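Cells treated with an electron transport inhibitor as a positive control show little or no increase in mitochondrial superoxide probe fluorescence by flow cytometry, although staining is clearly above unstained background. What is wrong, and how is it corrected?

The likeliest problem is too much probe. Assuming this is MitoSOX, the commonly used 5 µM can impair mitochondria and spill into the cytosol and nucleus, raising the baseline and masking the response. Titrate from 0.2 to 2 µM, loading for 15 to 30 minutes at 37°C. Use a fresh aliquot protected from light, since oxidized probe also raises the baseline.

Next, consider the order of addition. Probe uptake depends on membrane potential, which inhibitors can collapse. Load the probe first, then add the inhibitor for 15 to 30 minutes and keep it present during acquisition.

The control itself may also be weak. Use fresh antimycin A at 1 to 10 µM in warm buffer containing substrate. Rotenone is less consistent, and cyanide or uncouplers are unsuitable.

To distinguish these causes in one run, compare three probe concentrations with vehicle or antimycin added before or after loading. Read promptly at matched times, gating on live singlets with a far-red viability dye and comparing medians in the PE channel. Under a microscope, bright nuclei in vehicle-treated cells suggest overloading.

If the response stays flat, try MitoParaquat or menadione as an alternative control and confirm that the antimycin blocks oxygen consumption. HPLC measurement of the superoxide-specific product is the definitive fallback.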